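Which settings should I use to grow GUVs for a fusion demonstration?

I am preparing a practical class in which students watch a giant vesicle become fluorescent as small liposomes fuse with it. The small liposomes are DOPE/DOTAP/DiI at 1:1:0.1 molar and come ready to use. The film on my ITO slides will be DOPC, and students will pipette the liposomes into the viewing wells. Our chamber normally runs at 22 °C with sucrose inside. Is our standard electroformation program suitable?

Swell the DOPC at 22 °C with your standard program. It forms fluid, separable bilayers at that temperature, which is what electroformation needs.

The composition that matters is the one dried on the electrodes. When that film is DOPE/DOTAP with around 5 mol% aromatic dye, nonlamellar connections can develop at room temperature, and swelling should be done near 3 °C. In your class, that mixture arrives as finished small liposomes and meets the giant vesicles only after they have grown. It cannot affect their formation, so there is no reason to chill the chamber. Colder swelling with a stronger, faster field would tend to give smaller DOPC vesicles, which students would find harder to see.

Dry the film, fill with sucrose, and use your normal amplitude, frequency and duration. Move the harvest into glucose of equal osmolarity and give it about half an hour to sink. Have students locate a settled vesicle in transmitted light and take a baseline fluorescence image before gently adding the liposomes, also in an osmotically matched solution.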